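Read hastily, pale Arabidopsis leaf hairs after five minutes in Toluidine Blue would mean little pectin. But hairs collected by gentle stirring do colour within about an hour, while vortexed ones colour almost at once. Probably the undamaged cells just let dye in slowly.

My other reading concerns fly glands. One species can look devoid of internal lipid in every replicate, while its relatives stain well, simply because its gland wall excludes dye. A puncture reveals the contents. From both I gather that an easily entered positive control cannot vouch for a tighter specimen.

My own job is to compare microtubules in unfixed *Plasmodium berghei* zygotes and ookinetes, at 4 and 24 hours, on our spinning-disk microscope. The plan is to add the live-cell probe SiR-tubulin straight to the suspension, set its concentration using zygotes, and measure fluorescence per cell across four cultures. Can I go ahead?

I would be tuning delivery on one kind of cell and trusting it in another. My zygotes could be the vortexed hairs, and my ookinetes the impermeable gland. If so, I would underestimate the later array, and all four cultures would agree on the wrong answer.

There is a specific reason to suspect this. Tubulin Tracker Deep Red labels intact zygotes of this species but can barely label 24-hour ookinetes. That finding isn't consistent across labs, and my probe is different, so I need my own test.

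I have no evidence that waiting longer would work as it does for leaf hairs. I'll split a 24-hour culture, give one part 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain both. Peripheral signal appearing only after treatment would point to restricted entry. Even Tubulin Tracker reaches only some treated cells, so I'll pick ookinetes by shape, record the fraction labelled, and replace my intensity comparison with a score of focus versus peripheral array.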